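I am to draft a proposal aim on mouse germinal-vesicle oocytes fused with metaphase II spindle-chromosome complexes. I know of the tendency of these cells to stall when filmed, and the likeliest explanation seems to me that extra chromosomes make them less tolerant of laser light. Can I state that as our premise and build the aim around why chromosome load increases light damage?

No, that goes further than I can support. I can say flatly that most of these oocytes fail to enter anaphase during confocal time-lapse, and that they are free of this block when nobody films them. The transfer alone is insufficient.

My explanation adds two guesses. One is that light does the harm, although the culprit could be another part of the procedure, such as the chamber. The other is that chromosome load matters. Cytoplasm-only shams often fail on the microscope too, so imaging might hurt all fused GV oocytes similarly.

I need transfers and shams, all carrying reporters, each split between filming and the incubator. I'll score polar bodies at one shared endpoint and verify segregation on spreads. For each group, I'll subtract the filmed division rate from the unfilmed rate. Only a clearly larger drop in transfers, batch after batch, would justify claiming sensitization. Dimming the lasers is worth an early attempt, but I can't promise recovery.

I'll make imaging-dependent arrest the premise and write the aim as a test of sensitization.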